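A cancer pharmacologist would naturally assume that cells rinsed and replated overnight are free of a drug's influence. After prolonged alectinib, however, its target kinase can stay switched off, possibly because the cells retain drug. A second dose is then judged against controls that are already inhibited.

Microbiologists can be similarly misled by casamino acids, a nutrient supplement that also delivers iron. Bacteria thrive without the iron carrier under test, hiding its value. Each control has received a version of the treatment.

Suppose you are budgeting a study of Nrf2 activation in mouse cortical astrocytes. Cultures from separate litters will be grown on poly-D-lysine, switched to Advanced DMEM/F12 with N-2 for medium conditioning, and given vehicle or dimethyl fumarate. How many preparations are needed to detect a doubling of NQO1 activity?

That calculation presumes a resting control, but a background that supplies the stimulus uses up the available response. Here the medium could act as the bacterial supplement does, and you would spend litters on a false negative. Unlike drug carryover, this exposure would continue throughout the assay.

In human astrocytes, this medium can elevate Nrf2 activity for unknown reasons, even without cAMP, GDNF or neurons, and Keap1-directed activators can give no induction in co-culture. Mouse cells need checking before you fix numbers.

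1. Plate astrocytes in maintenance medium, the planned medium and Neurobasal/B-27.
2. Give vehicle or 40 µM dimethyl fumarate for 30 hours, and assay NQO1 within the linear range.
3. If the planned medium gives a high baseline and flat response, change the base before touching supplements, trying Neurobasal/B-27 first.
4. Calculate replicates from the effect and variance in a medium that preserves induction and suits the recipient neurons.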